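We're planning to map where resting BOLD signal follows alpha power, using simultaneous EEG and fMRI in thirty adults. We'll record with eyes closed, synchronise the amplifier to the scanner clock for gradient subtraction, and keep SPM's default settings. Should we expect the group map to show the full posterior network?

People usually ask about gradient artefacts first, but your synchronised subtraction addresses those.

Less obviously, your voxels face a pass-or-fail screen before any correlation is calculated. A screen that expects strong signals undercounts whatever is real but faint. Biologists meet this when they count only visible organoids and overlook progenitors whose clones are too small to see.

For you, dim cortex is the small clone. It must exceed 80% of global mean intensity in every volume of all thirty people, so the network could look smaller or more lopsided than it is.

EEG equipment, probably the cables, can cause enough local darkening to leave cortex untested, and loosening the significance threshold won't retrieve it. Review all masks alongside the anatomy and mean images. If signal remains in the holes, scale each person's smoothed, normalised volumes voxelwise by the group mean over their own mean, guarding against tiny denominators, and refit. Darkening common to everyone will persist, so for that, lower the intensity threshold and use an explicit brain mask. Then recheck coverage.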